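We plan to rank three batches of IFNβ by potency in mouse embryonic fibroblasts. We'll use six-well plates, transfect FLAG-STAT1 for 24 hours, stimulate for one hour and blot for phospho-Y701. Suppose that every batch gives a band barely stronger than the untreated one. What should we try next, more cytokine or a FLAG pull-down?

Before trying either, consider that you are raising the amount of the very protein whose activation you measure. An overabundant substrate can be modified without the normal stimulus, leaving less contrast when that stimulus arrives. If FLAG-STAT1 is already phosphorylated at rest, good batches will look weak. More cytokine won't lower that baseline, and a pull-down will collect the protein carrying it.

Transient overexpression can cause Y701 phosphorylation without type I interferon signaling. The evidence in mouse fibroblasts is thin, and some other cells stay quiet for unknown reasons, so test yours. Run wild-type and IFNAR1-knockout cells, untreated and treated, with no plasmid, empty vector or graded STAT1 doses. Background that rises with dose and survives the knockout suggests overexpression. Background that appears with empty vector and disappears in knockouts suggests secreted interferon. For the ranking itself, drop the transfection and compare fold induction of endogenous phospho-Y701, normalized to total STAT1.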